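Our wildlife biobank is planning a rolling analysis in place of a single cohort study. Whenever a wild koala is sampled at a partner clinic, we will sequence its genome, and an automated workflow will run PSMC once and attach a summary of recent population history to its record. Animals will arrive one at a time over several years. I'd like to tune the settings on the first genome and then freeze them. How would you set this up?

Koala genomes respond differently to the same interval setting: splitting the first interval rids one of a recent spike and gives another a new one. Tuning on your first animal therefore cannot protect later arrivals. Freeze a workflow that runs each genome under the unsplit `"4+25*2+4+6"` plus `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, with all else equal, and stores the overlay. The curve with the smallest one-interval peaks is a reasonable one to display, though not demonstrably more accurate. Record its pattern, and omit any peak that varies between runs from the written history.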